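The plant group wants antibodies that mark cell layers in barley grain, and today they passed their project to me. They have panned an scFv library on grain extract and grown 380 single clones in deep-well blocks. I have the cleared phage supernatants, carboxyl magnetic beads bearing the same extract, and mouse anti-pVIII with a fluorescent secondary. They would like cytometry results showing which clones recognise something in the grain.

Barley changes the antigens, but I still need one threshold to serve hundreds of unknown phage concentrations. My habit of rinsing before the primary would let heavy producers light up through nonspecific sticking alone. Staining in the unwashed mixture can hold that background down, probably because suspended phage compete for excess antibody.

I can't assume this carries over to plant extract, as the evidence behind it is narrow. My first job is therefore a series of phage without scFv, spanning 10^8 to 10^10/mL, stained both ways. I'll choose the flatter, tighter baseline and look for a positive clone to check for dimming.

Assuming the unwashed version wins, each well gets 40 µL of beads with about 200 ng of protein and 100 µL of supernatant, overnight at 4°C. Anti-pVIII goes directly into that liquid at 1 µg/mL for an hour of room-temperature shaking. Only then come the spin, one PBS wash and secondary at about 4 µg/mL.

I'll flag geometric means at least double the control average for titring, sequencing and staining of grain sections.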